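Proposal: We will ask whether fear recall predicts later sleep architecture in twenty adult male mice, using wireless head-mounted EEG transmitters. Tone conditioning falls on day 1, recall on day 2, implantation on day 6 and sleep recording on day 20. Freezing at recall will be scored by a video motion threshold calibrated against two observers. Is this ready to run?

Review: Transmitters and freezing in one proposal made me pause, since stillness is a poor index of fear when equipment supplies another reason to keep still. Even adult males can rest a wireless device on the floor or wall, nose down or head tilted, probably because of its weight. Observers then can't distinguish rest from freezing any better than software can.

For that to happen, however, the mouse must be carrying something while it is scored. Your recall test comes four days before surgery, so these animals will have no transmitter, connector or cement to support. Calibrate against your observers, apply the threshold to the day 2 videos, and proceed as written.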